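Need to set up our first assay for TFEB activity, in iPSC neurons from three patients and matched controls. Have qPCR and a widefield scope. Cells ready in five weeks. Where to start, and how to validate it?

Start with TFEB immunostaining for nuclear localisation, backed by qPCR of its targets, since entering the nucleus doesn't guarantee transcription. Use the five weeks to validate both in spare iPSCs or, ideally, spare neurons.

1. Establish the controls. Use 250 nM Torin1 against matched DMSO, for 1 to 3 hours for imaging and about 6 and 24 hours for RNA. Neurons can respond weakly to mTOR inhibition, so also try 50 µM chloroquine for a few hours.

2. Check specificity. TFEB knockdown should reduce staining and blunt target induction. Residual induction may come from TFE3, which shares many targets. Order two antibodies now, because neuronal TFEB is scarce and background can look convincing.

3. Set up imaging. Plate on optical plates, fix in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% Triton and stain for TFEB, MAP2 and DNA. At 40x with fixed exposure, measure the background-subtracted nuclear to cytoplasmic ratio in about 100 MAP2-positive somata per condition, blinded.

4. Test the qPCR panel. Try GPNMB, RRAGD, CTSD, SQSTM1, LAMP1 and MCOLN1, keeping those that respond in control neurons. Aim for 90 to 110% efficiency and confirm that two references, such as TBP and HPRT1, hold steady with treatment.

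5. Compare all lines with and without stimulation, which separates an altered baseline from a failure to respond. Aim for three differentiations, with patients and controls on the same plates. Your biological n is still three donors per group, so plot each separately.

Feed every plate at the same interval before harvest, since fresh medium alone can shift TFEB.

If endogenous staining is too faint, weakly expressed lentiviral TFEB-GFP is the usual fallback, although overexpression can distort localisation. If the neurons clump too much for widefield imaging, lead with qPCR and knockdown.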